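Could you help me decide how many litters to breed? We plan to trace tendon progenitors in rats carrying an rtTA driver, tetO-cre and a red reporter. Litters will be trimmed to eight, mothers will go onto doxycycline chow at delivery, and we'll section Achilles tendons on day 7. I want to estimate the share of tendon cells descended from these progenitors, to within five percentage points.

Before counting litters, notice that your estimate assumes the labelling treatment reaches every progenitor. Whenever a treatment reaches only part of a population, the remainder carry on unrecorded, and the population gets less credit than it has earned. Cells given several premixed plasmids show how unsafe the assumption can be: for unknown reasons, many that express one fail to express them all.

Your drug goes to the mother, but has to act in pups that eat no chow. Any progenitor it misses will have unmarked descendants, lowering your estimate. More litters would only make that low figure more precise.

In newborn mouse lung, maternal chow alone reportedly labels much less efficiently than injecting the pups as well, probably because milk carries too little drug. That is one laboratory's unquantified experience, so for rat tendon it is a suspicion to test.

Pilot chow alone against the mouse regimen: inject each pup intraperitoneally with 100 mg/kg doxycycline on the day of birth, then keep the mother on 625 mg/kg chow. Confirm that rats tolerate this dose, and include undosed pups of the same genotype. Score the fraction of driver-expressing cells that are red, choose the route that covers them well, and calculate your litter number from the variation under that regimen.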